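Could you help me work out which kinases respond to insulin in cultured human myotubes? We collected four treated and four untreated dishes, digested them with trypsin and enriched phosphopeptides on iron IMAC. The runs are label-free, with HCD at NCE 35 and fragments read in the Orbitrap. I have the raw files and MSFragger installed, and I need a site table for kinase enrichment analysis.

Most people would set phosphate as a variable modification, perhaps adding labile offsets for safety. At NCE 35, however, most serine and threonine phosphates fall off, so intact-phosphate candidates add little evidence. Use offsets alone, even for multiply phosphorylated peptides. Expect roughly 15% more matches than the combined search, which only catches up near NCE 25.

Delete variable phosphate, enable labile mode and enter offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. Turn on delta mass localization with a fragment remainder of −18.01056. Leave diagnostic and peptide remainder ions blank, and keep neutral loss removal on, since water loss imitates that remainder.

Report mass shifts as variable modifications, run Percolator and filter to 1% FDR. The search cannot place multiple sites, so localize with PTMProphet in lability mode, omitting the phosphoric acid neutral loss. Then quantify confident sites for your kinase analysis.

The margin rests on limited data and concerns spectra, so search one file both ways to see how many usable sites you gain.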